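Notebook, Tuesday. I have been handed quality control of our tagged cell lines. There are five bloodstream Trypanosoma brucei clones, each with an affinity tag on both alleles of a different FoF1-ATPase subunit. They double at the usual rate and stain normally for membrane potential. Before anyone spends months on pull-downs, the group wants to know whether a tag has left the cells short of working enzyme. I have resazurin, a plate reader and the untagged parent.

Viability curves expose a partial ATPase shortage far better when the drug blocks the ADP/ATP carrier feeding the enzyme. My instinct was oligomycin, but even severe depletion moves its EC50 only around twofold, so I could pass a damaged clone. Carboxyatractyloside can move tenfold or more. I will titrate that, reaching millimolar doses, and compare EC50(parent)/EC50(tagged) with the scatter among untagged clones. The evidence is slim and concerns knockdowns, so I should check both drugs on an OSCP knockdown too. Any sensitized clone gets a native gel and a carrier blot.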